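Can your positive control work and still mislead you? Take a short length of rat lymph vessel, push fluid through it, and its contractions ease. Apply those pressures to a long piece and usually nothing changes, probably because the flow is too sluggish. Yet supply extra raw material for its relaxing signal, and it usually responds.

Or take mouse neurons, labelled by a diluted vector that turns on a fluorescent one. Your hippocampal sample glows, while Purkinje cells stay dark, probably because they need more of the first vector to get started. Both controls cleared a hurdle that another capable subject could not.

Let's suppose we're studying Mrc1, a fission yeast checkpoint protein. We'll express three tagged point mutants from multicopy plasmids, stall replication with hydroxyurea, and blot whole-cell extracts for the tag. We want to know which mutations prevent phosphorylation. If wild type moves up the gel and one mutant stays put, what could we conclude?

Notice that only our best performer has tested the method. Wild type is our short vessel, our hippocampus. The mutant could be responding too faintly to register, and we'd mistake a partial defect for a complete one. What carries over is the reasoning, because our hurdle is seeing the product, and more drug needn't help.

We could conclude only that no shift was detected. For Mrc1, hidden phosphorylation is a suspicion. For fission yeast Chk1, it happens: a multicopy mutant can be phosphorylated without shifting visibly, while wild type shifts on the same blot. There, before saying no, you immunoprecipitate from about 10 mg of extract and probe for phospho-S345 and the tag.

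Do the equivalent here, with an antibody validated for an Mrc1 phosphosite. A reproducible induced band would mean yes. Call that site's phosphorylation undetectable only with matched recovery, a wild-type response, and blank site-mutant and vector controls.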